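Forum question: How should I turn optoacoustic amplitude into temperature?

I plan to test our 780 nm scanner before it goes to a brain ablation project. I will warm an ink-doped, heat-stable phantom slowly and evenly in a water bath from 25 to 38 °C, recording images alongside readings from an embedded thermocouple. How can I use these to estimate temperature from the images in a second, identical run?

Best answer: Most people would start by plotting amplitude against the thermocouple reading, and that is right for your experiment. Average the amplitude in a fixed region near the probe, correct for laser pulse energy, and compute the relative change from the starting value, (S − S₀)/S₀. Fit this against temperature. If the plot is straight with slope k, convert your second run using T = T₀ + (S − S₀)/(kS₀), where T₀ is the starting temperature.

Amplitude can mislead when focused ultrasound ablates exposed brain. There, mainly in ex vivo mouse tissue, the focal signal climbs and then drops with the ultrasound still on, so the biggest gain may lie outside the lesion core. Labs differ on this, and the ablation team should check it against their own histology.

Your phantom, however, is stable to heat and warmed uniformly by a bath. Nothing coagulates or cavitates, and there is no focal hot spot. Keep the geometry fixed, stay within the calibrated range, and read temperature directly from your calibration.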